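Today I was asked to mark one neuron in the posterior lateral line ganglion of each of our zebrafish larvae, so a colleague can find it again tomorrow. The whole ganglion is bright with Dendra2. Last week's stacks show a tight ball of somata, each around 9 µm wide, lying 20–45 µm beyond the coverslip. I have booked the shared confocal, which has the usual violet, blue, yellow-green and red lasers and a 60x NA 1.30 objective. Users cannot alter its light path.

My first thought was 405 nm, but in a ball of cells that would redden whatever sits in front of and behind my neuron, even with the power turned down. I want primed conversion, where blue light briefly primes Dendra2 and red light finishes the job. I had assumed this required hardware to separate the beams, but at NA 1.30 with visible red light it doesn't. I can expect a zone around 4–8 µm thick, thinner near the coverslip, so I'll choose shallow cells.

I'll take the power meter and set 473 nm to 3 µW and 635 nm to 1.5 mW at the sample. Both go on together, at about 2 µs per pixel, over a 4 µm circle in the middle of the soma. I'll scan in bouts for up to a minute, checking with 559 nm. A dim cell gets more time, since extra blue would bleach it.

Those thicknesses come from gels, so I'll inspect side views and make sure the neuron looks healthy before handing it over.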